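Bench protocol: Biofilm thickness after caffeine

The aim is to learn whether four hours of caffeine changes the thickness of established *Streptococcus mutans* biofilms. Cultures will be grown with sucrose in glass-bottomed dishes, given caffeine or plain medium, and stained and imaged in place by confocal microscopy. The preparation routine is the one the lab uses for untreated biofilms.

These biofilms stay intact on the glass. Caffeine can make sucrose-grown *S. mutans* resist sonication, which matters when a measurement needs single cells. Nothing is dispersed here, so that problem cannot arise.

1. Rinse and stain all dishes gently and identically, to preserve their structure.
2. Collect stacks from the glass to the biofilm's top at preselected positions, to avoid favoring thick patches.
3. Average the thickness within each dish before comparing groups, because fields from one dish are not independent.

Proceed with the usual preparation, without recalibrating it.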